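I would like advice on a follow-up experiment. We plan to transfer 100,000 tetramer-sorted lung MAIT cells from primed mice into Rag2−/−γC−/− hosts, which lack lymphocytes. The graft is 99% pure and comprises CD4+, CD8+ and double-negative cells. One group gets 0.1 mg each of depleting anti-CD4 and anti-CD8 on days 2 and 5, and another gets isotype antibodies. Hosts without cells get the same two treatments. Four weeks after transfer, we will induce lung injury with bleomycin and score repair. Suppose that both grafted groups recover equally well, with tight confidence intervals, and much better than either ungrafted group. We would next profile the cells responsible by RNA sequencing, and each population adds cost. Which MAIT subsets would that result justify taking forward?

It is tempting to say that removing CD4+ and CD8+ cells cost nothing, so the double-negative cells must do the work. Let's check what would actually be in those lungs. An antibody effect on repair is covered by the ungrafted groups, and tight intervals argue against a large missed difference. The graft helps under either treatment.

That graft starts as about 99,000 MAIT cells and 1,000 others, probably including conventional T cells that can expand greatly in an empty host. The antibodies should suppress those contaminants, so equal repair makes them a less likely explanation. But do the antibodies also remove the CD4+ and CD8+ MAIT cells? These hosts lack NK cells, though they retain phagocytes, so I wouldn't assume that depletion fails altogether. Nor would I assume it is complete. I know that T cells lodged in tissues can be coated without being cleared, and that MAIT cells often carry modest levels of CD8, frequently the alpha-alpha form. Two small early doses could remove conventional cells while sparing a fair number of MAIT cells.

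After the last dose, any survivors have twenty-three days to multiply without competition while the antibody wanes, and more time during repair. Lingering antibody might hold them down, but nothing here measures that. Cells that were double-negative on day 5 might also express a coreceptor later. Both groups could therefore meet bleomycin with all three subsets present, and equal recovery would be just what we'd expect, whichever subset mattered. That is a risk I can't quantify, but it is enough to break the inference. Even lasting depletion would show only that double-negative cells can suffice, leaving the others free to contribute normally.

I'm confident the result alone would justify dropping none of the three. Before paying for sequencing, count lung MAIT subsets in a few hosts from both grafted groups at four weeks, using staining clones that the injected antibodies don't mask. Budget for CD4+, CD8+ and double-negative cells, and narrow to double-negatives only if the other two prove to be essentially absent after treatment.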